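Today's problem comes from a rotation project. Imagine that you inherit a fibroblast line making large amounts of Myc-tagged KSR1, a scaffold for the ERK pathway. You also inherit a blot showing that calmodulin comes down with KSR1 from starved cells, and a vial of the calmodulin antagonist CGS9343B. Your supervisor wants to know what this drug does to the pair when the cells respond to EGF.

The word "antagonist" invites you to predict less binding, or perhaps no change. But ask what EGF does by itself. It drives calmodulin off KSR1 within about a minute. CGS9343B spares the resting complex and blocks this departure, so after EGF the treated cells hold more complex than the controls. Won't everything rebind in the lysate? Don't count on it. The difference can last through hours of immunoprecipitation, even with calcium present.

First, settle your buffer. Lyse and wash in either 1 mM calcium or 1 mM EGTA. Chelation abolishes this interaction, which would conceal anything the drug did.

Second, give 100 ng/ml EGF alone for 0, 1, 5 and 10 minutes, and pick a time when the change is complete. Everything else depends on this step, because it tells you what there is to inhibit.

Third, pretreat with vehicle or 40 μM drug for 16 hours, and harvest each with and without EGF. Do at least three independent experiments. Without resting samples, you cannot tell blocked release from extra binding beforehand.

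Fourth, calculate R, the calmodulin signal over precipitated KSR1, scaling resting vehicle to 1. For each treatment, take stimulated R minus resting R. Full release gives about −1, and a full block gives about 0.

Fifth, check viability, protein levels and resting MEK and ERK binding. Check receptor activation too, since a cell that never senses EGF would also keep its complex.

Sixth, fractionate or image the cells. KSR1 recruitment and ERK activation can fail at the membrane while cytoplasmic activation continues, so more complex can accompany less signaling.

None of this proves that calmodulin anchors KSR1 in the cytosol, or that the drug stabilizes the pair directly. The evidence is thin, and the signaling effect may disappear at normal KSR1 levels. Test endogenous protein and a structurally unrelated antagonist before you generalize.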